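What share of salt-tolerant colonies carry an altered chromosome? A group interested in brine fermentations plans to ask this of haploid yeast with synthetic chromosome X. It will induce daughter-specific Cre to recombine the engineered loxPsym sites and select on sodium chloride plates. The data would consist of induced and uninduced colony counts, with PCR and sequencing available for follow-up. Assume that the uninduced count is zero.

A colony enters the data by growing, so equating colonies with rearrangements assumes that nothing else grows. That assumption fails in haploid synthetic XII yeast selected on 8% ethanol, where many survivors lack detectable rearrangements despite blank controls. Whether chromosome X on salt behaves likewise is unsettled, but if so, counting colonies would inflate the answer.

Divide the survivors into two groups. A fraction p shows PCR changes across loxPsym sites. The remainder, 1 − p, contains both unchanged clones and rearrangements that the primers miss. If a fraction q of that remainder is rearranged, it contributes (1 − p)q. Therefore:

Rearranged fraction = p + (1 − p)q.

Counting every survivor sets q to one, while trusting PCR alone sets it to zero. It has to be measured.

Pick about 20 random survivors and retest them on salt beside the parent, tightening selection if tolerance disappears. Obtain p by comparing their PCR products with the parent's, and q by sequencing several randomly chosen negatives. Report the combined estimate with both sets of counts and its uncertainty.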